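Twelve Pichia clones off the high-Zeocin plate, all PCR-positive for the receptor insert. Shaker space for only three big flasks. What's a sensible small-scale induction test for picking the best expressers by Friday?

Run a 24-hour tube induction and rank by ligand binding, since Zeocin resistance predicts functional yield poorly.

1. Grow each clone and the parental strain overnight in 5 mL BMGY in vented 50 mL tubes at 30°C and 250 rpm. Save glycerol stocks.
2. Resuspend to OD600 1 in 5 mL BMMY with 0.5% methanol. Induce at 22°C, adding another 0.5% after about 12 hours.
3. Bead-beat equal cell amounts cold with protease inhibitors, clear at 3,000 g and pellet the membranes.
4. Measure binding per mg at one near-saturating radioligand concentration, with and without excess competitor.

Without a binding assay, use an anti-tag Western on unboiled samples and pick the strongest full-length bands. Start by Tuesday to choose on Friday. A tilted tube rack takes about one flask's space.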